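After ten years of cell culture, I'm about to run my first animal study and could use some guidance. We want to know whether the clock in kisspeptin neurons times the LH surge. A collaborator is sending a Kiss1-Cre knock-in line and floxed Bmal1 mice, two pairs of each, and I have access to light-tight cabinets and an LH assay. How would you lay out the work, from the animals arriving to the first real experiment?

Plan on nine to twelve months, and learn to measure the surge in wild types while you breed. Before shipping, arrange protocol approval, quarantine and surgical training. On arrival, regenotype everyone and confirm strain background.

Cross Kiss1-Cre/+ to Bmal1 fl/fl, then Cre/+; fl/+ to fl/fl, allowing about three months per generation. Expand with Cre/+; fl/fl males and Cre-negative fl/fl females, so one pup in eight for the second cross, and one in four thereafter, is a knockout female. Keep Cre heterozygous, since the knock-in can disrupt Kiss1. Genotype for the deleted allele too, to catch germline recombination, and switch the Cre parent if it appears. Use Cre-negative littermates and a Cre-only group as controls.

Before committing a cohort, confirm BMAL1 loss in AVPV and arcuate kisspeptin neurons, with the suprachiasmatic nucleus spared. Stain BMAL1 alongside a kisspeptin cell marker, as a Cre reporter alone does not prove deletion. With some drivers, one Cre copy leaves BMAL1 in place and makes the clock look dispensable. If loss is partial, move to flox/null. A second Cre copy may also help, but only consider it if your line preserves Kiss1 expression and Cre/Cre females without the floxed allele cycle and surge normally. The benefit varies between lines, so stain again. Check estrous cycles and wheel-running rhythms as well.

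For the pilot, entrain adult females to 12:12 lighting for at least two weeks, check the cabinets for light leaks, and handle the mice daily, because stress suppresses the surge. Ovariectomise, implant estradiol following one published mouse protocol exactly, and expect a surge around lights-off. Confirm that your assay works on roughly 5 µL of tail blood, since serial sampling needs an ultrasensitive ELISA.

Once most pilot mice surge, run about ten to twelve females per genotype, refining that number from the pilot variance. Blind to genotype, take a morning baseline, then sample hourly from four hours before to four hours after lights-off, using dim red light in the dark. Compare surge incidence, peak time and amplitude. An apparently missing surge may just be shifted, so widen the window before concluding it is absent. Follow up in constant darkness, timed to each animal's activity onset, since a light cycle can mask a clock defect.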